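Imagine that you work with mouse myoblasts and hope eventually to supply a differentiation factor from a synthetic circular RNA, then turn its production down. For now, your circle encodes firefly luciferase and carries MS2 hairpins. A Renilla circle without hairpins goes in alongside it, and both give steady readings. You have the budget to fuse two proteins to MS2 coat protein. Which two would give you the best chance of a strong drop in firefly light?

Most of you would cross out anything that works on caps or tails and reach for YTHDF2, a known circle-decay factor. You would be discarding your best candidates. Choose CNOT7 and DCP1A. Tethered to a synthetic circle, each can lower output about tenfold or more, while YTHDF2 may not even halve it.

How can that be, with no ends to attack? They may recruit other repressors, though that is unproven. We do know that CNOT7 represses without its catalytic activity. And don't swap DCP1A for its enzyme partner DCP2, because belonging to the same complex guarantees nothing. Choose by measured repression.

So transfect capped, tailed effector mRNA with your RNase R-treated target and reference circles at 6:1:1. After 48 hours, divide firefly/Renilla by the same ratio with Flag-tagged coat protein. Look for about 0.1, with steady Renilla and no repression when you remove the hairpins.

The evidence is narrow, and the YTHDF2 estimate comes from plasmid-derived circles, so verify this in your myoblasts. And remember that less light does not prove the RNA was destroyed.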